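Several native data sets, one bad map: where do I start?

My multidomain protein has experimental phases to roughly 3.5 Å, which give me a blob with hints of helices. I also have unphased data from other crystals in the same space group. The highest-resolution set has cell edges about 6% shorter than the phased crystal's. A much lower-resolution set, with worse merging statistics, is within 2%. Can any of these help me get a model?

Yes. Do cross-crystal averaging with the set that is within 2%, provided its I/σ and Rpim ≈ Rmerge/√(multiplicity − 1) are reasonable.

The sharpest set is tempting, but taking 6% off every edge removes about 17% of the volume, and domains can shift to accommodate that. With a crude mask and one operator, you would be averaging density that does not match.

After density modification, make a mask around tentative helices. Give DMMULTI the close partner's consistently indexed amplitudes and sigmas, and refine the operator from near identity. You are looking for better connectivity and recognisable folds.

Bring in the high-resolution data afterwards, by molecular replacement with each domain's averaged density as its own search model. Make sure the solutions adjoin, calculate phases from them together, and build if all domains are readable, checking Rfree.

This advice has a small evidence base, so try both partners if unsure and compare maps. Distant cells work well for rigid proteins or with reliable per-domain masks and operators, and a truly isomorphous crystal adds little.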